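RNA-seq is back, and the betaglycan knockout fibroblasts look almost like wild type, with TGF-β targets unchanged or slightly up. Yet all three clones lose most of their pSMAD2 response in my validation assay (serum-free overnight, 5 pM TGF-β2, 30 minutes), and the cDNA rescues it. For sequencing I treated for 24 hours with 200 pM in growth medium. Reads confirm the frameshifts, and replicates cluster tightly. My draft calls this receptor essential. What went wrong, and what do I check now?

Probably nothing went wrong technically, but "essential" goes beyond your data. Betaglycan presents TGF-β2 to the signaling receptors, which bind this isoform poorly on their own. That matters greatly at 5 pM, but 200 pM can bypass it. Three clones and a rescue make the low-dose defect convincing, and your sequencing used forty times the dose for much longer, with serum present.

I would check these in order:

1. Dose is the likeliest explanation. Treat starved wild-type, knockout and rescued cells with 0, 1, 5, 20, 50 and 200 pM TGF-β2, and blot pSMAD2 at 30 minutes. Expect a rightward shift with a similar plateau. TGF-β1 is a useful comparison because it depends much less on betaglycan.

2. Time may let the knockouts catch up. Compare 5 and 200 pM at 30 minutes and 2, 6 and 24 hours, measuring pSMAD2 and SERPINE1 and SMAD7 mRNA. An early defect that closes would indicate delayed signaling, possibly helped by autocrine TGF-β1.

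3. Growth medium may mask the defect, since serum supplies TGF-β1 and other factors. Repeat both doses with and without serum, including untreated wells and 10 µM SB431542 to reveal basal signaling. Also confirm that wild-type targets were induced in your sequencing, if you have untreated libraries.

4. Residual protein is least likely, given the pSMAD2 phenotype. Looking for in-frame exon skipping in your existing reads is enough for now.

The slight increase in targets could be real, because shed betaglycan sequesters ligand and the knockouts lose that brake. Pursue it only if all three clones show it and the cDNA reverses it.

Hold off on more sequencing until qPCR identifies a condition that separates the genotypes, probably near 5 pM for two to six hours. Keep the current dataset in the paper, and change the claim to "Betaglycan sensitizes fibroblasts to low concentrations of TGF-β2 but is largely dispensable for the transcriptional response to sustained high-dose treatment in growth medium."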